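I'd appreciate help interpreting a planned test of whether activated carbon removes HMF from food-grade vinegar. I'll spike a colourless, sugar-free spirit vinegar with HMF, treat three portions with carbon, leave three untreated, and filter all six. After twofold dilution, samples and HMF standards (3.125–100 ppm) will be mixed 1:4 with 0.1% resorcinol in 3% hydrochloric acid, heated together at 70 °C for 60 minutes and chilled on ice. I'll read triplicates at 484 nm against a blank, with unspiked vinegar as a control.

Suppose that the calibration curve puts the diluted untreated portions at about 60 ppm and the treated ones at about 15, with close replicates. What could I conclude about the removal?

With acid this dilute, some HMF may remain unreacted after 60 minutes. That would distort the comparison only if the samples converted differently from standards of the same concentration. Here they share the reagent, heating and chilling, so incomplete colour development is already built into the calibration. Resorcinol is in roughly fortyfold or greater molar excess even at the top standard, so the fraction reacting should vary little with concentration, and any curvature would appear in the standards, which bracket both readings. The vinegar's diluted acetic acid adds almost nothing to the acidity supplied by the hydrochloric acid.

There is no sugar to generate extra HMF, the unspiked vinegar checks the background, and filtering all six portions accounts for losses to the filter.

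Correcting for the twofold dilution gives about 120 ppm untreated and 30 ppm treated. You could conclude that the carbon removed about 75% of the HMF, or roughly 90 mg per litre, from this vinegar at the dose and contact time used.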